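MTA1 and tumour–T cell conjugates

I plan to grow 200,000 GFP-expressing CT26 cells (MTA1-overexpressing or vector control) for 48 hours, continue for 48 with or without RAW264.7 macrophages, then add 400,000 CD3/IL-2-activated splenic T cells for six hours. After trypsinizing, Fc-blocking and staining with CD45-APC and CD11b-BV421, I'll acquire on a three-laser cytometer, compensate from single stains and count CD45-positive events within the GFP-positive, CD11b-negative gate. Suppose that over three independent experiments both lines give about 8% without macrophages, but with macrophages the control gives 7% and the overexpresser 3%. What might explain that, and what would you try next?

A cytometer records a tumour cell and an attached T cell as one event carrying both labels. Here GFP identifies CT26, CD45 identifies a bound leukocyte, and excluding CD11b removes events containing macrophages, including those that have eaten GFP-positive material. The remaining double positives should mainly be tumour–T cell conjugates that survived harvesting.

Could lone tumour cells look CD45-positive through crosstalk? That would require substantial GFP signal in the APC detector. GFP is excited by the blue laser and emits near 510 nm, whereas APC is excited by the red laser and emits near 660 nm, so spillover is negligible, and your single stains correct what remains. Both lines also give 8% without macrophages, which argues against an optical difference between them. Crosstalk does not explain this pattern.

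The result suggests that MTA1 overexpression reduces stable tumour–T cell contact in a macrophage-dependent way. Macrophages barely change the control, from 8% to 7%, but cut conjugates with the overexpresser by roughly 60%. A plausible explanation is that the overexpresser pushes macrophages towards a suppressive state, and their products, such as IL-10 or TGF-β, weaken T cell activation and adhesion. Alternatively, macrophages might reduce adhesion molecules on these tumour cells or physically obstruct access to them.

I would next compare direct coculture with macrophages separated by a transwell and with conditioned medium from each coculture. If the drop persists without contact, soluble factors are sufficient, whereas its disappearance would point to contact or very short-range signals. Alongside that, measure macrophage numbers, CD206, arginase-1 and PD-L1, as well as tumour ICAM-1, then block the leading candidate and see whether conjugates recover towards 7–8%. Finally, T cell CD107a, interferon-γ and tumour killing would tell you whether fewer contacts mean a weaker attack.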